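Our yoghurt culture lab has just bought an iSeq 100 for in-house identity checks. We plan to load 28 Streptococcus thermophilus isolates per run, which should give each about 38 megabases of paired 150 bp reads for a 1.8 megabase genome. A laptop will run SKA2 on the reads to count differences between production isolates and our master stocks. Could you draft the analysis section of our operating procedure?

Your loading gives about 21× per isolate, so the essential step is calibrating the k-mer count filter. Left at 5, it rejects enough authentic sequence to conceal half or more of the SNPs, and a drifted culture could pass as unchanged. I would write the procedure as follows.

1. For each run, apply `ska cov` at k=31 to representative isolates and those with the lowest yields.
2. Plot the counts and review the fit. Record the proposed cutoff and the low point between the two peaks, favouring the latter for sensitivity in shallow samples.
3. Build from reads with the selected value, typically `ska build -f samples.tsv -k 31 --min-count 3 -o batch`.
4. Investigate `ska nk` totals well below 1.8 million for dropout, and those well above it for errors or contamination.
5. Calculate distances, review missing sites, and repeat at a neighbouring threshold. Resequence more deeply whenever the verdict changes.
6. Record depth and threshold with each result.

Even then, expect to overlook about one SNP in ten and occasionally call a false one. These expectations are simulation-based, so validate your instrument against a few deeply sequenced stocks.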